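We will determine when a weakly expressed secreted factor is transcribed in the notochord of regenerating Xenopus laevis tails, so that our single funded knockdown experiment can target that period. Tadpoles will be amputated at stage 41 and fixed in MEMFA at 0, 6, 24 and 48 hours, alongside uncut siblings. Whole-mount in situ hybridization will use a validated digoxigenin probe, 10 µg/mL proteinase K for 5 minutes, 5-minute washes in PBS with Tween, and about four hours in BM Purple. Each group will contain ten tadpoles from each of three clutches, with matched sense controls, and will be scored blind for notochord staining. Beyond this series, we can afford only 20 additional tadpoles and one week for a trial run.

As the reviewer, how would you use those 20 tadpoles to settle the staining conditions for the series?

The notochord will not be equally accessible across this series. In uncut tails it consists of vacuolated cells inside a tough collagenous sheath. Amputation opens that sheath, the wound then closes, and by 48 hours there is an outgrowth of compact cells with little mature covering. Five minutes of proteinase K may expose the new cells while leaving the older ones out of reach. Staining could then appear to switch on during regeneration when only access has changed, sending the knockdown to the wrong period.

Blind scoring and three clutches deal with observer bias and family differences, but would faithfully reproduce this artefact. Probe validation establishes specificity without showing penetration, and a clean sense control looks the same whether or not reagents entered. Nor can the target probe settle the matter alone, since a blank notochord might simply not express the gene.

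Harsher digestion is the obvious remedy, but it risks destroying the delicate regenerate before it opens the sheath. Slitting the fixed tail alongside the notochord, just nicking the sheath, should admit reagents with less damage to the tip. It should also help unbound antibody escape, which matters because short washes and hours in BM Purple could leave trapped background resembling a weak signal.

I would therefore fix ten tadpoles at 48 hours and ten uncut siblings, which leaves time for one hybridization within the week. Give six of each a probe for an established notochord transcript, such as col2a1, with three processed as written and three slit after fixation. Staining confined to the regenerate or spreading only from the slit would indicate an access problem. Slit the remaining four of each and divide them equally between target antisense and sense probes, inspecting at four hours and at intervals afterwards to find the longest development that leaves the sense tails clean.

Adopt slitting throughout if it reveals marker staining that intact tails lack, and keep the existing preparation if both stain evenly. Use one development time for every group. I think unequal access is a substantial risk, though not a certainty, and these numbers should expose a gross failure. Because an abundant marker can conceal partial exclusion, any clear improvement should decide in favour of slitting.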